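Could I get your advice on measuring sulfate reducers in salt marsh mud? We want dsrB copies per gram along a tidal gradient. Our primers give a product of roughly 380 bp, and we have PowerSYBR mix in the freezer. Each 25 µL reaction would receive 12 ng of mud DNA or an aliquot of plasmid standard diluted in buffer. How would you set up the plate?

Add pUC19 to the whole master mix at 0.05 ng/µL final, after checking that your primers don't match it. In long-amplicon PowerSYBR assays, DNA-poor standards amplify less efficiently than DNA-rich extracts, inflating sample counts even when the slope looks acceptable. That is established for amoA, and I would assume it for your dsrB assay too. The extra non-target DNA largely closes the efficiency gap and reduces the overestimate. For your 25 µL reactions, allow 1.25 ng per well, and dispense the same mix to standards, mud samples and blanks.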